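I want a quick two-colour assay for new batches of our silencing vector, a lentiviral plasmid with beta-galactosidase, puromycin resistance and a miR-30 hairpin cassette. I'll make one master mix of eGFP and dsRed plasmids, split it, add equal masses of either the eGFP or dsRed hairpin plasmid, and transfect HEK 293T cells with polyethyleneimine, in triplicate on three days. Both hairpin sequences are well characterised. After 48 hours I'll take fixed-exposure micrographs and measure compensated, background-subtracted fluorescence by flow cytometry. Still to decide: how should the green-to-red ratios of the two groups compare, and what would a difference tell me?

The green-to-red ratio should be clearly lower with the eGFP hairpin than with the dsRed hairpin, probably by severalfold or more. The first group should look redder in the micrographs and the second greener. A reproducible difference in that direction shows sequence-specific silencing by the vector preparations.

Each hairpin reduces its own target, pushing the ratios in opposite directions. As an illustration, 80% knockdown by each would give ratios of 0.2 and 5 times the unsilenced value, a 25-fold separation. Polyethyleneimine delivers many plasmids together, so most fluorescent cells also receive the hairpin. The vector encodes no fluorescent protein to interfere with either channel.

DsRed matures more slowly than eGFP and the two differ in brightness, which could seem to bias the ratio. Both groups get the same reporter mix and are read at the same time, however, so these factors scale both ratios alike and cancel in the comparison. The shared backbone and equal DNA mass likewise balance promoter competition and toxicity.

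Gate on live single cells positive for either colour, so that strongly silenced cells are retained. Average the triplicate log ratios and treat the three days as the independent replicates. The separation combines both hairpins' activity, so read each channel too: green should fall with the eGFP hairpin and red with the dsRed hairpin, each relative to the other group. Use the separation from good batches as the benchmark for new ones.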